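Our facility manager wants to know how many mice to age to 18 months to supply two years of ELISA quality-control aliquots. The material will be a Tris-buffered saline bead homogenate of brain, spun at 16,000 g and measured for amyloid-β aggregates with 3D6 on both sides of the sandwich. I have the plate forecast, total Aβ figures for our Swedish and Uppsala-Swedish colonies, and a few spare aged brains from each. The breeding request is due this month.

The number depends on usable extract per brain, and scaling from total Aβ could have me breeding the wrong colony. Swedish mice hold much of their peptide in dense cores that pellet. Uppsala-Swedish Aβ aggregates rapidly into loose deposits, which probably disperse and stay suspended at 16,000 g. That line may yield more signal despite less total Aβ and fewer small oligomers. At 100,000 g the advantage can reverse, so my request must specify line and spin together.

The evidence is too thin to supply a yield ratio. I will prepare the spare brains identically, respin part of each supernatant at 100,000 g, and titrate both parts. Yield per brain is the 16,000 g supernatant volume times the dilution factor reaching our target signal. Mice needed equals total working volume required divided by that yield, rounded up, with allowance for losses.

If the sedimentable share, 1 − C100/C16 from the two concentrations, is high, we must mix during dispensing and skip further clarification. I will check aliquot agreement and freezing losses before ordering, and test two-year stability separately.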